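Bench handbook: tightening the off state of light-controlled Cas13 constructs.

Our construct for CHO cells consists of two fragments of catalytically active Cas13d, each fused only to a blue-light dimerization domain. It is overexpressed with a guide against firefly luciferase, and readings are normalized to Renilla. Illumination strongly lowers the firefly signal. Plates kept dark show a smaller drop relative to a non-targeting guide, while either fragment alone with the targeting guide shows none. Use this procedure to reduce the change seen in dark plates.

Editors carrying overexpressed hyperactive ADAR2 can leak without a guide, which makes the enzyme variant their first concern. This construct has no deaminase, and its dark activity requires both fragments, so treat it as ordinary spontaneous reassembly.

1. Test other split sites or weaker dark-binding dimerizers, because these govern unwanted assembly.
2. Measure each design lit and dark against a non-targeting guide at matched expression, so that poor expression is not mistaken for tight control.
3. Keep the design with the least dark knockdown that still silences adequately in light.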